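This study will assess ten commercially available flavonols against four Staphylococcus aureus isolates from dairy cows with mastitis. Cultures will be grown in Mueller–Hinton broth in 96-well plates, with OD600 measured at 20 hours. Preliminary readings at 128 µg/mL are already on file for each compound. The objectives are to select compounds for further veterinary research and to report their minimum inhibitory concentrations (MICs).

No compound will be excluded on the preliminary readings, because some flavonols can permit growth at two to four times their MIC, while others require high doses. Evidence for such reversals is limited and varies between laboratories, so each compound–isolate pair will be assessed separately.

The primary analysis will use every well of a twofold series from 8 to 512 µg/mL, with constant solvent and matched cell-free blanks. Percent inhibition will equal 100 × [1 − (test − compound blank)/(solvent control − medium blank)]. Pairs reaching 50% at any concentration will advance, regardless of higher wells. We will neither average across doses nor impose a sigmoid model.

Confirmation will cover 2–512 µg/mL, extended downward if the lowest well is inhibited. We will report the lowest concentration reproducibly preventing growth and any higher concentrations allowing it. Apparent reversals will be repeated with hourly readings for 24 hours.

"MIC > 512 µg/mL" will require growth throughout the series. Preliminary negatives will be recorded as "no inhibition at 128 µg/mL after 20 hours; MIC not determined."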